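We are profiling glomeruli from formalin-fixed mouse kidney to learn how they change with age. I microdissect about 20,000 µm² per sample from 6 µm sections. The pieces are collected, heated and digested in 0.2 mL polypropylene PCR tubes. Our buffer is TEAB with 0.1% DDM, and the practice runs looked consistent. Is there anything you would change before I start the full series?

Keep your buffer. DDM can become a liability when fixed tissue is processed in droplets hanging from Teflon, where there is probably little adsorption to prevent and surface tension holds the sample in place. Your glomeruli spend the whole preparation in polypropylene tubes. Protein and peptides stick to those walls, and at your input the loss matters, so the detergent has a useful job.

Spin the pieces down and confirm that they are submerged. Decrosslink with the tubes tightly capped, cool, and collect the condensate by centrifugation. Digest in the same tube to avoid exposing the sample to more plastic, then acidify and load as in your practice runs. Spread young and old animals across batches, and include blanks containing reagents alone and tissue-free membrane.

Even for Teflon droplets, reports on detergent disagree, so let your own samples settle any doubt. Prepare at least five matched samples with DDM and five without, search the sets separately, and compare depth and variability. Nothing you describe calls for dropping it.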